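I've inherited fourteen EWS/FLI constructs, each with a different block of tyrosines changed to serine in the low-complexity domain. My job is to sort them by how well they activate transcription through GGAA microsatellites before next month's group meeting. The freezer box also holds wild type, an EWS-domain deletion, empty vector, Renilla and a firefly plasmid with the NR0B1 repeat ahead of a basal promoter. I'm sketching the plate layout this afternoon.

I need a second firefly plasmid first, carrying about 1.6 kb of native NR0B1 promoter with the same repeat allele. A tyrosine mutant can be almost silent on the bare repeat yet as strong as wild type in native surroundings, with its real endogenous activity in between. My wild-type control would never warn me. All fourteen therefore go on both reporters from day one, at comparable protein levels, without averaging. I'll call none inactive unless both fail. This precaution rests on little evidence, so I'll check each class by depleting endogenous EWS/FLI, rescuing and sequencing RNA.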